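A microbiologist would naturally assume that the test in which bacterial CRISPR immunity performs most impressively, resistance to phage, is also the most sensitive. But a weakened defence can fail it completely while still rejecting incoming plasmids. Repeated rounds of infection probably overwhelm partial protection.

A test that works splendidly on a strong performer can thus turn "less" into "none".

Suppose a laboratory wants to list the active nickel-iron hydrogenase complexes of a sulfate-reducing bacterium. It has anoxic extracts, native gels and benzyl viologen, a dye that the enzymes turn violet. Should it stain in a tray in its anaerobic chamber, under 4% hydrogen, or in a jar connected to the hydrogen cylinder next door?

The tray, like the phage test, sets one bar for all comers, and whatever falls short leaves no trace. Complexes that need plenty of hydrogen would resemble the weakened defence, functional but scored as dead, and the list would come out short. The remedies differ, though. The bacteria need a gentler challenge, whereas these enzymes would need more substrate.

In one cyanobacterial hydrogenase, chamber gas can conceal even a major complex, although the mechanism is unresolved. For this bacterium that is only a suspicion, but it favours the jar. Seal the gel in anoxic buffer with 1 mM dye, flush with 100% hydrogen at a safely vented station, and keep it there until bands stop appearing. Include a hydrogenase-free control. Give a duplicate the same load, dye and time in the tray. Any specific bands seen only in the jar would confirm the suspicion, and the list should come from the jar.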